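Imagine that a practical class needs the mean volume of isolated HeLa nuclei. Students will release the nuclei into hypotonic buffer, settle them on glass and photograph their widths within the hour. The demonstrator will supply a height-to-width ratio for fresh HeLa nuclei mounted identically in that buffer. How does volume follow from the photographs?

Each photograph gives a width w, and the supplied ratio k gives a height kw. Approximating the nucleus as an ellipsoid with a circular outline gives V = (π/6)w²(kw) = πkw³/6. Borrowing k requires comparable nuclei. That would be a concern after storage at −80 °C in 70% glycerol, which leaves newly diluted HeLa nuclei about a quarter narrower and a third shorter. These nuclei are measured straight after isolation, under the reference conditions. Use the supplied ratio unchanged, calculate each volume and take the mean.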